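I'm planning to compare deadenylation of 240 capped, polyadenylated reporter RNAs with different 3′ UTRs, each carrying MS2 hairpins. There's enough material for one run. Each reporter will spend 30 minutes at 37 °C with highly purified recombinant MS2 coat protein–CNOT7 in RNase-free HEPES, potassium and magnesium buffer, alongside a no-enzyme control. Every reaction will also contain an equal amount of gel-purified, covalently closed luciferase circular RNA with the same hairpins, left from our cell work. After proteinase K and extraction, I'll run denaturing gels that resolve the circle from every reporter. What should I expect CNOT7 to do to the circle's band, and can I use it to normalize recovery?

CNOT7 is a magnesium-dependent exonuclease that removes nucleotides from a free 3′ end, with a strong preference for poly(A). A covalently closed circle has no such end. The MS2 hairpins will recruit the fusion protein, but tethering only raises its local concentration and does not give it endonuclease activity. Even an internal A-rich tract would therefore remain intact.

Any loss of circle would have to begin with a break from another source. Contaminating endonuclease is unlikely to matter with highly purified protein and RNase-free buffer, and magnesium-catalyzed hydrolysis should be slight over 30 minutes at 37 °C near neutral pH. Some circles may have been nicked during storage, but these run as linear RNA on a denaturing gel. Since every reaction receives the same stock, prior nicking lowers the intact band equally throughout. The planned no-enzyme controls would also expose a systematic enzyme-dependent loss.

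The circle does compete for the fusion protein through its hairpins, which could slow reporter deadenylation if enzyme is limiting. However, that competitor is present in the same amount in every reaction, so it is part of the common assay conditions. Bound protein could also drag the circle into the extraction interphase or shift its mobility, but proteinase K and denaturing electrophoresis remove those concerns. Overlap with reporters is already excluded by the gel's resolution.

Finally, the circle passes through the same extraction and loading as each reporter, so it tracks the handling losses that need correcting. Dividing reporter signal by intact circle signal corrects for those losses, while tail shortening is read from the reporter's change in mobility.

The circle's band should keep its position and, apart from recovery differences, its intensity. There is little risk in using it as the normalizer, and the run can proceed as planned.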